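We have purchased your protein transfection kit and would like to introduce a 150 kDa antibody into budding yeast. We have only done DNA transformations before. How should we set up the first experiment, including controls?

If the kit is Xfect, start with intact cells, since it can deliver large proteins with the wall on. Harvest from YPD below an OD600 of 1, wash, and resuspend at 4 × 10⁷ per ml in salt-free 10 mM MES, pH 6.0. These conditions suit Candida utilis, so try PBS and mid-log cells alongside for your strain.

Complex 1, 3 and 10 µg of fluorescent, azide-free IgG for 30 minutes at room temperature. Add each to ten million cells for an hour, then wash and image with a viability dye.

Include antibody alone, reagent alone, untreated cells and the kit's control protein. Look for diffuse cytosolic fluorescence in live cells, since dead ones stain brightly and rims or spots suggest trapped antibody.

Other reagents may need spheroplasts (Zymolyase at 30°C for 20 to 30 minutes, with 1 M sorbitol throughout). If delivery fails, try electroporation, or express a nanobody against your target using your usual transformation.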